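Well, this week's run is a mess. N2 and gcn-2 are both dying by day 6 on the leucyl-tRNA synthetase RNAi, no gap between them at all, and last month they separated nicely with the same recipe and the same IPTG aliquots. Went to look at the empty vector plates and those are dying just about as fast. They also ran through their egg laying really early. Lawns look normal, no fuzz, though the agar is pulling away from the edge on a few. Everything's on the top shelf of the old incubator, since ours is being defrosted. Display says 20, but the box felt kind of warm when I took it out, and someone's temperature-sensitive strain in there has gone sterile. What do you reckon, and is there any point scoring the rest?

That incubator is almost certainly running hot, at least on the top shelf. The sterile temperature-sensitive strain, early end to laying, shrinking agar and dying vector controls all fit. Death by day 6 suggests well above 25°C, where N2 would normally still last around two weeks.

I wouldn't keep scoring. Heat is swamping any RNAi effect, so this run says nothing against last month's result, and moving the survivors won't undo the damage. Note today's counts and why you stopped, then bin the plates.

Put an independent thermometer in a flask of water where the box sat and read it after a few hours. An overnight logger is even better, since it catches swings. Warn the other users now, especially the owner of the sterile strain. Even if it reads 20, I'd suspect an earlier spike and log for several days before trusting it.

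Restart in your own incubator once it holds a measured 20°C, with fresh plates and the same recipe. Use worms that never went into the old one. If your stocks were in there too, thaw replacements or give any fertile survivors about three well-fed generations at 20°C, because heat effects can carry over to progeny. Keep the logger in the plate box this time, so you have a record of what the worms experienced.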